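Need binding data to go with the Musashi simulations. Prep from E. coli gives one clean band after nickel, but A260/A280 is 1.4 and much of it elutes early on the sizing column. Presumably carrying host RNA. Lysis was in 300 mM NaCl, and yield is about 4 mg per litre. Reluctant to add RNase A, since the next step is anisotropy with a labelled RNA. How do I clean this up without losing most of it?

High salt on the nickel column, followed by heparin, should do it without RNase. That ratio and the early elution both fit bound host RNA, so the early peak is probably recoverable protein.

Lyse in 1 M NaCl with 20 mM imidazole, 5% glycerol and 0.5 mM TCEP. Wash the resin slowly with 20 column volumes containing 1.5 to 2 M NaCl, until A260 reaches baseline, then elute in 300 mM NaCl. Your existing prep can have the same wash once you remove the imidazole.

Dilute to about 100 to 150 mM NaCl just before loading onto heparin, and run a gradient to 1 M. Finish with sizing in 300 mM. Stripped protein can be less soluble, especially if full length, so concentrate gently and keep every fraction. Aim for an A260/A280 of about 0.6. If your 4 mg came from A280, RNA inflated it, so judge recovery by gel.

If the ratio stays above 0.7, add neutralised polyethyleneimine to about 0.1% to cleared lysate in 1 M NaCl, testing a small portion first. Spin out the RNA, then precipitate the protein with ammonium sulfate to remove leftover polymer before nickel. An early peak that persists at 0.6 suggests aggregation, and I'd then use just the tandem RRMs.

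Before titrating, incubate your probe with the highest protein concentration and check for degradation on a denaturing gel.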